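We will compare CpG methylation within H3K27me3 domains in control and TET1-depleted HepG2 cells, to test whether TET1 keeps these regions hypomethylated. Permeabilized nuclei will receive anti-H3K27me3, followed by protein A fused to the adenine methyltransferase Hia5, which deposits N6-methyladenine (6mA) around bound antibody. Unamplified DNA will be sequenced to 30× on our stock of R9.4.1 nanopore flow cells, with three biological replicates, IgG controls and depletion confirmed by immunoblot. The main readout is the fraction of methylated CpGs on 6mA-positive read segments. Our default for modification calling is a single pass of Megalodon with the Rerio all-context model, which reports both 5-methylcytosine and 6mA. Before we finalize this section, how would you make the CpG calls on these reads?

Let's see what we need from these calls. A CpG has to be read equally well whether or not there is 6mA beside it, and equally well in both conditions. Your immunoblot covers depletion, the replicates cover biological variation, and unamplified DNA keeps both marks. At 30×, pooling CpGs across broad domains should give plenty of observations.

That leaves the model. It reports both modifications, but that doesn't tell us it separates them accurately. An R9.4.1 pore senses about five or six bases at once, so a methylated adenine can alter the same current used to judge a neighbouring cytosine. And you're selecting precisely the segments rich in 6mA. The all-context model is also a general-purpose research model, and I'd expect it to call CpGs less accurately than a dedicated one.

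Would the errors cancel between control and depleted cells? Only if labelling were similar, and losing TET1 could change H3K27me3 or accessibility, and hence 6mA density. That could look like a methylation change. IgG won't settle it, because those reads should carry little 6mA.

So a CpG-specific model is the better starting point, and rerunning the raw signal only costs computing time. Still, we can't assume that model tolerates nearby 6mA either. We could discard CpGs close to called adenines, but we'd lose data and miss uncalled marks, so I'd want to know it was necessary. DNA of known CpG status would tell us.

I'd therefore keep the all-context pass for 6mA only, call 5mC in a separate pass with a CpG-specific R9.4.1 model, and join the calls by read ID and position. I'd validate this once on amplified, unmethylated DNA and an M.SssI-methylated aliquot, each with and without Hia5 treatment, checking CpG errors against local 6mA density. If nearby 6mA shifts the calls, exclude CpGs within the affected distance of any adenine, identically in both conditions, before calculating your methylated fraction.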